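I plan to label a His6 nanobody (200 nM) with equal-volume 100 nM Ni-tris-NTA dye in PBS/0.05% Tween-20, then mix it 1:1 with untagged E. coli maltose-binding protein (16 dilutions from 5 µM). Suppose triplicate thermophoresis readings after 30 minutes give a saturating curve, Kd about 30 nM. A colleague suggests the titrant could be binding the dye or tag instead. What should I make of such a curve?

Tris-NTA dye holds a His6 tag through three nickel centres acting together, which gives it low-nanomolar affinity. Thermophoresis then reports changes in the size, charge, hydration or dye environment of that fluorescent complex. After your two mixing steps, you have 50 nM nanobody and 25 nM dye, so most of the dye is on the nanobody.

For your colleague's explanation to work, maltose-binding protein would have to bind the dye or tag, or compete the dye off, at tens of nanomolar. That is a real possibility with a His-tagged or histidine-rich titrant, a metal-binding protein, or a sticky one. Yours is untagged, has only a few scattered histidines, and is a very soluble protein routinely fused to His tags without trouble. Isolated surface histidines bind nickel-NTA orders of magnitude more weakly than His6 binds tris-NTA, and the Tween suppresses nonspecific sticking. Any weak interaction would tend to appear as drift at the micromolar end of the series, and would not give a transition at tens of nanomolar followed by a plateau.

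I would therefore read the curve as the nanobody binding maltose-binding protein, with a Kd of about 30 nM, which is an ordinary affinity for a nanobody. Your series brackets it well: twofold steps would run from 2.5 µM after mixing to below 0.1 nM, covering both baseline and saturation. Thirty minutes should be ample for equilibration at this affinity.

Because the nanobody concentration is comparable to the Kd, use the usual quadratic binding fit with the target set to 50 nM. The visible midpoint will then lie near 55 nM total titrant for a Kd of 30 nM. Report the fitted value with its uncertainty, buffer and temperature. Dye or tag binding is too unlikely with this titrant to change that interpretation.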